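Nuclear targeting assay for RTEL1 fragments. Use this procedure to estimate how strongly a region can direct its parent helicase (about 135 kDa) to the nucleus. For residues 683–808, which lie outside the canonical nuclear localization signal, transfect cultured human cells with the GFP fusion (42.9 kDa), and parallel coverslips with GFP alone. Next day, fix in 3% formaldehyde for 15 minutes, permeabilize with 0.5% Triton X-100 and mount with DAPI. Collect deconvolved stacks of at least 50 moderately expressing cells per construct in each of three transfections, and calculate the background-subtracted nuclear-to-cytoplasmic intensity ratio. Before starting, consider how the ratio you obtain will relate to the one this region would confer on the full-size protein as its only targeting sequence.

I picture one fusion molecule just after it folds in the cytoplasm. At 42.9 kDa it can slip through nuclear pores unaided, more slowly than GFP but on a scale of minutes to perhaps an hour or so. It has all night to do that. Once inside, if residues 683–808 touch DNA, chromatin or a nuclear partner, it lingers while more molecules diffuse in. It can therefore accumulate without ever meeting an import receptor.

Now I picture the same region on the 135 kDa helicase. That molecule is largely turned back at the pore unless it recruits an import receptor or rides with a partner. Nuclear binding sites cannot help it until it gets in. Some could be captured as the envelope reforms after mitosis, but that is a poor substitute for continuous import.

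Is this difference big enough to matter? If just half the nuclear fusion were bound, the ratio would be roughly twice that of freely equilibrating GFP, which would look like convincing targeting. That is quite plausible for a piece of a DNA helicase. GFP alone cannot control for it, because it lacks the binding. Conversely, if the region does drive import, the small fusion can leak back out and understate what a large cargo would achieve.

I also consider redistribution during fixation and Triton treatment, but 15 minutes in formaldehyde should retain most of the protein, and I'd expect a much smaller error there.

So I wouldn't transfer this ratio to the full-size protein. With no established import signal in the region, enrichment could well be retention and overstate its targeting power. I'd test it on a reporter too large to diffuse in, such as GFP–β-galactosidase, with empty and known-NLS controls, then compare full-length RTEL1 lacking its canonical signal with and without this region disrupted.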